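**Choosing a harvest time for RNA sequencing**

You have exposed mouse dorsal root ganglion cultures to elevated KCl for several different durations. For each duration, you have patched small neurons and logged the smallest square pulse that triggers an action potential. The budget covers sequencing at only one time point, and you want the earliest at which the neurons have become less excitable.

Remeasure before choosing. Abrupt pulses probably outrun sodium channel inactivation, so adapted neurons can retain a normal threshold and mislead your timing. Give each cell both square pulses and 1 s current ramps, increasing ramp peaks by 10 pA up to 1 nA. Count spikes at one through four times the pulse threshold. Retain cells that fire only to pulses, recording their ramp threshold as above the ceiling. Harvest when ramp threshold has risen or ramp responders have declined relative to age-matched controls. The time course is uncertain, so test every duration.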